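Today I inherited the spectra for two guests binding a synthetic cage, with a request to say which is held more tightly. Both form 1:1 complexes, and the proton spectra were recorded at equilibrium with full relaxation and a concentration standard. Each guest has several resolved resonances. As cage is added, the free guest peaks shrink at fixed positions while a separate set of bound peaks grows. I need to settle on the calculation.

Titration spectra take their form from how quickly molecules swap between free and bound states. Fast swapping gives moving, averaged peaks, and then I would worry that small or nearly linear shifts could make the ranking depend on the proton fitted. My peaks stay put and appear in two sets, so exchange is slow and there are no shift curves to pool. I will integrate as usual, convert the areas to concentrations, get free cage by subtraction, and calculate Kd = [free cage][free guest]/[complex]. Then I will compare the two constants with their uncertainties.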